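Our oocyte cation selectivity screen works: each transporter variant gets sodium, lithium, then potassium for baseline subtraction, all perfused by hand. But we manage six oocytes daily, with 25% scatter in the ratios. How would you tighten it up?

I'd bracket every test solution with potassium, running K, Na, K, Li, K, Na, K, and subtract the average of the neighbouring baselines. With a single baseline at the end, leak drift goes straight into your ratio. The repeated sodium lets you correct for rundown, and you can swap the sodium and lithium positions between oocytes.

To make the extra washes painless, fit a gravity-fed valve manifold close to a small chamber. Around 2 to 4 mL/min through 100 to 200 µL should give reproducible exchange within 30 seconds. Manual stopcocks will do, though recording-triggered pinch valves are worthwhile for a large screen. Use a 3 M KCl agar bridge to limit reference shifts.

Reject leaky or weakly expressing oocytes in the first minute, using fixed criteria such as a sodium signal at least five times that of uninjected cells. Include wild type and uninjected controls from each batch, since potassium carries endogenous current too.

Try this on six wild-type oocytes first. Poor repeats within a cell point to exchange or drift, while scatter mainly among small currents calls for more cRNA or another day of expression. If 25% persists, screen with four oocytes per variant, giving roughly 13% standard error, and confirm hits in a second frog.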